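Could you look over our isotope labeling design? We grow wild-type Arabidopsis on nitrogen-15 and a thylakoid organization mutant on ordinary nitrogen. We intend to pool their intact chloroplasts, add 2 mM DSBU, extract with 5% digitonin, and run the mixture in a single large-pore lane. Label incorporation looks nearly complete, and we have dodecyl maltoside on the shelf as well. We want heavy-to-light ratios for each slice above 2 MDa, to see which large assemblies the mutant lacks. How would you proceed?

Keep the pooling, but extract with SDS. Chloroplasts that have reacted with DSBU dissolve poorly even in 5% digitonin, and your dodecyl maltoside will bring out little in the range you care about. Labeling cannot give you ratios for proteins that never reach the gel.

Start with 1 mM DSBU for two hours at room temperature, and let those bonds keep the assemblies together. Add one volume of buffered 2% SDS, wait 20 minutes, and spin at 20,000 × g for two minutes. Load extract corresponding to 20 µg of chlorophyll. Use no Coomassie for the run, and make the cathode buffer 0.1% in SDS to supply charge.

Run a second pool without DSBU beside it, which will reveal any high-mass signal that does not require cross-linking. A pale lane may still give plenty of peptides, so assess recovery by mass spectrometry. Support for this procedure is still narrow, and your mutant's membranes may extract differently, so compare detergents on both genotypes first. Do not read gel positions as true native masses.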